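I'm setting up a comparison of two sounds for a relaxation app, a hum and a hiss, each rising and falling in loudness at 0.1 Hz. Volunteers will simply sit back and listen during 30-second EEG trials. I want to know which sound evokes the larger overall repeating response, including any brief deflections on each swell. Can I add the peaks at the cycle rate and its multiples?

Your listeners have no concurrent task, and you want the entire periodic response, so summing is appropriate. It can mislead when people continuously rate a sound and the aim is to isolate slow activity. For your purpose, brief deflections belong in the total.

Average each person's trials for each sound and compute the amplitude spectrum. At 0.1 Hz and each preselected harmonic, subtract the mean amplitude of the two adjacent bins. Add the corrected values, using the same frequencies and electrodes throughout, and compare hum with hiss in a paired test.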